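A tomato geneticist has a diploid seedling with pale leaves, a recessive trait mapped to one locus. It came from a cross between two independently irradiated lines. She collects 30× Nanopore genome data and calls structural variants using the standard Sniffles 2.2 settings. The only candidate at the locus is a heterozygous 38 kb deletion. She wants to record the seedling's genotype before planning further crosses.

Question 1: What should she record now?

She should write "undetermined". The caller's coverage filter can discard a larger deletion on the other homologue while keeping this one.

Question 2: How could she find that deletion?

She should graph binned depth, including a few megabases on each side, and seek stretches near half the diploid baseline. Repeating the analysis with `--long-del-coverage 1.5` may restore the call, which needs matching depth and junction reads.

Question 3: Would an unchanged call set exclude a duplication?

No. Large gains can escape relaxed filters and realignment, so she must look for depth near 1.5 times baseline.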